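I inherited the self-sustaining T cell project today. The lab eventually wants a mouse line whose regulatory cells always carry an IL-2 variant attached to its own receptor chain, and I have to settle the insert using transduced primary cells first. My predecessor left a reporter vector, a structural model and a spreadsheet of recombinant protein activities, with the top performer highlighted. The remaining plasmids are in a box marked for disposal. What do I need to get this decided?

First I need to rescue that box. The spreadsheet describes free proteins, and its order could flip once they are fused. The highlighted ligand might do little more than no cytokine at all, while a selective reject keeps cells going. Nor can I count on proximity making them equal. Perhaps tight binding gets a newly made receptor destroyed early, but that is only a hypothesis.

So my biggest job is building an affinity range with several linkers per ligand. I will measure between the termini in the model; around 41 Å would call for about 15–26 residues. I want both CD25-derived and glycine-serine versions, or I could discard a good ligand over a bad pairing.

Next I will take away cytokine, keeping fed and starved wells as references. I need phospho-STAT5 at 15–18 hours after transduction, as expression begins, and again around day three. I will also gate on untransduced cells, since an attached ligand can still reach a neighbor.

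My deciding number will be the reporter-positive fraction on day five of withdrawal over the fraction on day one. I will believe enrichment when Bcl-2 and dye dilution agree. One attractive phospho-STAT5 histogram cannot justify a mouse line.

For failures, I must resist reaching for more affinity. An early burst that subsides with Socs2 and Cish elevated would suggest feedback. A flat start with transgene RNA present and both genes quiet would send me upstream, to compare surface and total fusion protein regardless of reporter brightness.

The finalist must still respond to native IL-2 and other common gamma-chain cytokines. It also needs lineage restriction, because it could aggravate autoreactive conventional cells. Foxp3 knock-in can provide that in culture, and I will have to verify it in animals.

My guess is that a weak variant leads. That rests on little evidence from one receptor system, so the highlighted ligand gets tested too.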